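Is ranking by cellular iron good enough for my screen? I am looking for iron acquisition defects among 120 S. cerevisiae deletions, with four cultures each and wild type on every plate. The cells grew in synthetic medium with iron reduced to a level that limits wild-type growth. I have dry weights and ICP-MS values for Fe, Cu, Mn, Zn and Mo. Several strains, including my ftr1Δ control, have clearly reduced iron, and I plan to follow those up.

Yes, go ahead and rank by iron.

That ranking can mislead when yeast grows in nutrient-sufficient medium. There, a mutant lacking high-affinity uptake may still collect a normal amount of iron, and limited evidence suggests that raised molybdenum can be its only elemental sign. In that setting you would select on high Mo as well as low Fe or Cu.

Your medium, however, limits even the wild type for iron. There is no ample supply to conceal weak uptake, and your ftr1Δ control shows that a defect registers directly. Mo is not an established marker in iron-poor medium, so it should not decide which strains you keep.

The ordinary workflow applies.

1. Check digestion blanks and make sure that the lowest samples are above the quantification limit. Stray iron matters at these concentrations.
2. Divide iron by dry weight and correct for plate effects using your wild-type cultures.
3. Combine the replicates and calculate Z = (strain value − reference median) / robust standard deviation. You can estimate the denominator as 1.4826 times the median absolute deviation of the reference values.
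4. Begin with Z ≤ −3.5, then adjust according to control recovery and the false discovery rate.
5. Look at yield alongside content. A starved mutant may simply make less biomass, so retest very poor growers rather than trusting a ratio from a tiny pellet.
6. Inspect copper in each hit. High-affinity iron uptake needs copper, so a copper supply defect can be the underlying cause.
7. Regrow the candidates and test chelator sensitivity, iron-regulon expression relative to wild type, and rescue by added iron or copper.
8. Put the deleted gene back and confirm that iron content recovers.

Your low-iron strains are the right ones to start with.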